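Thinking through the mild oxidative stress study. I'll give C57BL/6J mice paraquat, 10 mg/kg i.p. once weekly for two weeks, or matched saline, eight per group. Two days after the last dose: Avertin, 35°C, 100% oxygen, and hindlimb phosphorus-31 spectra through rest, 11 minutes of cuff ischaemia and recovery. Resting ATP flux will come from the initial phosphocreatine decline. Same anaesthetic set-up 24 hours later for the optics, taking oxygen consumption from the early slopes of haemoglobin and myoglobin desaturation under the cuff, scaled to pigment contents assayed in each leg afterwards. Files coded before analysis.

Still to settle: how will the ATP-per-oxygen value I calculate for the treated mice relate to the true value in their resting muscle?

The cuff turns the leg into a closed system. With inflow stopped, mitochondria draw on oxygen already bound to haemoglobin and myoglobin, so the early desaturation slopes, multiplied by pigment contents, give resting oxygen consumption. As that store runs out, phosphocreatine takes over, and its initial decline, before glycolysis contributes much, gives the resting ATP demand that respiration had been meeting. Dividing ATP flux by twice the O2 consumption gives P/O.

Paraquat reaches the heart and lungs too, so could altered oxygen delivery distort the ratio? Delivery is zero in both groups during the measurement. It would matter only if treated muscle were already so hypoxic that respiration was limited when the cuff went on. That is implausible after two low doses a week apart, in mice breathing 100% oxygen, with resting muscle needing only a small fraction of its aerobic capacity. A slightly smaller starting store would shorten the linear part of the trace without changing the consumption rate, and differences in pigment content are covered by assaying each leg.

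The calculated value should therefore be close to the true resting value under these anaesthetised conditions, with ordinary measurement scatter and no appreciable bias peculiar to the treated mice. Both groups share the temperature, anaesthetic and interval between sessions. I'll calculate P/O for each mouse and read a lower value after paraquat as less ATP made per oxygen consumed in the muscle.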